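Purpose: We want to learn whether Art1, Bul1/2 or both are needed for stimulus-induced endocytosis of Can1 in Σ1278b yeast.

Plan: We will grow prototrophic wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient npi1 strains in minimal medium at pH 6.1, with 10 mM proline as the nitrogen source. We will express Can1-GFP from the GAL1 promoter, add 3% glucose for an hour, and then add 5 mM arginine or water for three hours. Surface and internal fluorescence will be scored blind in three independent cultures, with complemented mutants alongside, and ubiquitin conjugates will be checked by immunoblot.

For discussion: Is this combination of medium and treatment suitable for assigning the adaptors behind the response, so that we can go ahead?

The nitrogen source matters because it sets the state of the adaptors before we add anything. On proline, we expect TORC1 activity to be low and the Npr1 kinase to be active, keeping Art1 and the Bul proteins phosphorylated and largely inhibited. Can1 should therefore accumulate at the surface. A preferred source such as ammonium could engage the adaptors beforehand in Σ1278b, but our medium avoids that, and our prototrophs need no amino acid supplements that might do the same.

Arginine should then do two things. Its uptake stimulates TORC1 and releases the adaptors from inhibition, while its transport through Can1 favours a conformation that Art1 can recognise. That would complicate an attempt to separate substrate recognition from nitrogen signalling. Our question, though, is which adaptors the overall response needs, so a treatment that gives both routes a chance to act suits us.

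We could be misled if a mutant simply failed to take up the stimulus. That is unlikely here, since proline-grown cells import arginine through both Gap1 and Can1, and losing these adaptors tends to keep permeases at the surface. Fresh Can1-GFP could also disguise internalisation, but glucose represses its synthesis, and the hour's wait lets most protein in transit arrive. Any effect of the carbon shift itself, or of ordinary turnover over three hours, will appear in each strain's water control.

Redundancy is covered by the strain set. If either route suffices, we should see a response in both art1Δ and bul1Δ bul2Δ and lose it in the triple mutant. If one is essential, its deletion should block the response and complementation should restore it. Any response in the triple mutant beyond that in npi1 would suggest another Rsp5 adaptor. Having both blots and images also lets us recognise an adaptor that supports some ubiquitination without driving much internalisation.

We can be fairly confident that this medium and treatment will assign the adaptors behind arginine-induced Can1 endocytosis, and we should go ahead as planned.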